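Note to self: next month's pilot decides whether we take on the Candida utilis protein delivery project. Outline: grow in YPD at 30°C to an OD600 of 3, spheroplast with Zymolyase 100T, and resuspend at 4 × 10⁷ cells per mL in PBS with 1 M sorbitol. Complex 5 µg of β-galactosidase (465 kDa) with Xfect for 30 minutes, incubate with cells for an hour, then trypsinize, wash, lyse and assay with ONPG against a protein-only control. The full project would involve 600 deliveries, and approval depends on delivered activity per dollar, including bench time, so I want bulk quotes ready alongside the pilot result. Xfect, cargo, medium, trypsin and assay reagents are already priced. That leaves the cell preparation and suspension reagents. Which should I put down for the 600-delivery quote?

As written, the list is Zymolyase 100T, sorbitol and PBS. But your Xfect sample and protein-only control are both spheroplasted, so the pilot cannot tell you whether digestion earns its cost. Across 600 deliveries, the enzyme, digestion checks and gentle handling could weigh heavily on activity per dollar.

Must the wall come off? A 465 kDa protein is far above the usual limit for passive passage, which favors spheroplasting. However, Xfect uses a cationic cell-penetrating peptide that should concentrate cargo on the negatively charged wall, and growing walls are continually remodeled. That doesn't establish entry, but size alone cannot exclude it. Spheroplasts may also lose cargo by lysing during trypsinization and washing, so intact cells could deliver less and still win on cost. Their best chance is probably in low salt, since PBS screens electrostatic binding.

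Could Xfect raise the signal without delivering anything? Endogenous activity and exposure to Zymolyase are shared with the control, so neither explains a difference. Complexed enzyme, though, may stick to cells or pellet with them while free enzyme washes away. Trypsin addresses this only if digestion is complete, and surviving surface enzyme could particularly flatter intact cells.

I can't predict which preparation wins, but I'm fairly confident you shouldn't lock spheroplasting into the price yet. Put down PBS and an inexpensive low-salt buffer such as MES, with Zymolyase 100T, sorbitol and the associated labor as a separate, removable item. Split the pilot culture to include intact cells in the low-salt buffer, with their own protein-only control. In both preparations, assay an unlysed, osmotically supported aliquot after trypsin to flag external activity. Keep Zymolyase and sorbitol in the final quote only if spheroplasts give more internal activity per dollar.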